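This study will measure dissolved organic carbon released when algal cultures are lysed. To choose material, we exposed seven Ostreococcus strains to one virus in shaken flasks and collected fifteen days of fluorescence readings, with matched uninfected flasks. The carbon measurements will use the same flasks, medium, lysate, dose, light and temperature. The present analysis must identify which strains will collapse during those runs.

These curves arise as suspended cells grow or die, so they describe lysis in liquid. That becomes a limitation when they are read as a general host range, since a surviving strain might clear in soft agarose. Here, however, the screen reproduces the very conditions we need to predict, and a plate result would not change our choice. We will therefore plot the ratio of infected to uninfected fluorescence over time, select strains that collapse consistently, and report them as lysed under these flask conditions.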